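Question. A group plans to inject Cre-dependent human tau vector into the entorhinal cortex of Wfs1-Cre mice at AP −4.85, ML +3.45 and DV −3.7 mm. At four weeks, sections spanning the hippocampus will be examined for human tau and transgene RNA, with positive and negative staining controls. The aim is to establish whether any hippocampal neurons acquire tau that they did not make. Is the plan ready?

Model answer. Vector leakage is the obvious concern, but RNA detection distinguishes neurons making their own human tau.

The design also selects source cells by one marker, and markers can include unexpected populations in new locations. Wfs1-Cre gives CA1-selective spread at DV −3.3, but dentate spread with weaker CA1 labelling at −3.7, possibly because dentate-projecting cells share Wfs1 there.

That shift is likely here. To mislead, however, it needs a conclusion that depends on which population supplied the tau or which subfield received it. This group asks about any hippocampal recipient and examines the whole structure, so a dentate neuron answers the question as well as a CA1 neuron does.

The plan is ready. Keep the coordinates, and score tau-positive, RNA-negative somata throughout the hippocampus against the controls.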